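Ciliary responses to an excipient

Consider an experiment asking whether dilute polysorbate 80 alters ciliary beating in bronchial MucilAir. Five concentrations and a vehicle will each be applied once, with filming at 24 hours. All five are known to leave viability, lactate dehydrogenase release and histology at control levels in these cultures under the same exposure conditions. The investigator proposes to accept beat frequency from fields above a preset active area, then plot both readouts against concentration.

The proposed analysis is appropriate. Ciliary videos can mislead when a surfactant dose kills much of a culture, because active area or frequency may stay high in the damaged tissue. Experiments that might reach such doses need an independent survival measurement on each filmed insert. Here every concentration is already known to be noncytotoxic under the conditions of use, so an area check is sufficient for accepting frequency.

Begin by fixing the area threshold and acquisition settings for the whole experiment. Choose a frame rate comfortably above twice the fastest expected beat frequency. Because beating is sensitive to temperature, let every insert equilibrate for the same time on a heated stage, and intersperse the treatment groups through the session.

Record several fields per insert at positions chosen in advance. Selecting the liveliest patches would inflate the active area. Keep washing and apical fluid volume consistent between treated inserts and vehicle controls.

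For each field, calculate active area as 100 times the number of active pixels divided by the number analyzed. Accept frequency when the field passes the threshold. When it fails, leave frequency missing, since too little motion is present for a dependable estimate, but retain the area value. In living tissue a low area shows ciliary impairment, and removing it would hide an effect of the excipient.

Average the fields to obtain one area and, where available, one frequency per insert. The insert is the experimental replicate. Express these values relative to the vehicle mean, and note how many fields supplied a frequency at each concentration.

Finally, plot both readouts against concentration. Fit a dose-response curve where there is a trend, and interpret it as a change in the ciliary function of viable tissue. If both plots are flat, report that no ciliary effect was detected over the tested range.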